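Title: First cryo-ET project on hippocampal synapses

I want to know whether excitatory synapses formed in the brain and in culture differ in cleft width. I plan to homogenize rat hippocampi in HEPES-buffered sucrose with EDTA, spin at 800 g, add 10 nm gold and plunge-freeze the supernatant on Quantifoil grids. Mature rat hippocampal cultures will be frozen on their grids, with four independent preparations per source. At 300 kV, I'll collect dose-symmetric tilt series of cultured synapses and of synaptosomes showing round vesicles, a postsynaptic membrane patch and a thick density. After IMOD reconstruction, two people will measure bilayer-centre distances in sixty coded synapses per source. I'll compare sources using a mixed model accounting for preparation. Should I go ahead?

The distance between two bilayers tells us where the membranes sat at the moment of freezing. That depends on how the synapse was built, but also on what has just happened to it. Suppose brain and culture build identical clefts. Could we still measure a difference?

We could, because only the brain synapses are torn from their cells and placed in low-salt sucrose with EDTA. Calcium stiffens cadherins and supports neurexin binding to neuroligins and LRRTMs, so chelating it may loosen the very bridges that set the spacing. Shear, altered ionic strength and lost cytoskeletal tension could shift it further, in a direction we cannot confidently predict. Meanwhile, the cultured synapses remain intact, presumably in calcium-containing medium. Selecting synaptosomes with an attached postsynaptic patch shows that some adhesion survived, but does not establish native spacing, and may favour the sturdiest junctions. The mixed model cannot separate origin from handling, because the two always change together.

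The imaging worries me less. The missing wedge blurs membranes in unfavourable orientations, but suitably oriented clefts of roughly 20 nm should be readily measurable, and bilayer centres are fairly insensitive to defocus fringes. Sucrose reduces contrast, which should mainly cost precision. Round vesicles and a thick density are reasonable signs of excitatory identity in either source, and the gold is easily distinguished from membrane.

I would make two changes before going ahead. First, replace the EDTA with calcium matched to the culture medium. Second, homogenize sister cultures and freeze their synaptosomes exactly as for the hippocampi, keeping the intact cultures as well. We can then compare origins between the two synaptosome groups, while intact versus homogenized cultures estimates what isolation does. I am confident that the original design risks mistaking a preparation effect for a biological difference, although I am unsure how large that effect would be.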